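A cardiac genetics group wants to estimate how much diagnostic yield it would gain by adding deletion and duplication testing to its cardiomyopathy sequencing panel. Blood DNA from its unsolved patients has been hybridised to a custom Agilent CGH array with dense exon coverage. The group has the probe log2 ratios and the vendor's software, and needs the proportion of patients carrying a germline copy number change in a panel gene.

Filter permissive calls (ADM-2 threshold 6, two probes minimum) by requiring a third of their probes to reach +0.5 or −0.8. These cutoffs follow from dosage: non-mosaic single-copy changes give log2(3/2) = +0.58 or log2(1/2) = −1, which shallow artifacts seldom approach. ADM-2, however, scores roughly |mean| × √probes / noise. Three duplicated probes give 0.58 × √3 ≈ 1.0 over noise, while fifty drifting by 0.32 give 2.3. Raising the threshold therefore removes small variants first and can halve your yield. Inspect every profile and confirm candidates before counting carriers.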